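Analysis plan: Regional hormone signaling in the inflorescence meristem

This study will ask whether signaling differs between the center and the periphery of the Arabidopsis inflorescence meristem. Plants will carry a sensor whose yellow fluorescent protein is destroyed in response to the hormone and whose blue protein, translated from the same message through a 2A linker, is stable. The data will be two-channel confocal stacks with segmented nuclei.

The regional comparison will depend on a baseline measured in our own plants. In this tissue, pRPS5a-driven VENUS-2A-TagBFP shows a lower yellow/blue ratio at the center despite lacking a degron. The cause is unknown, and it is not established that sensors or other constructs share the dip. Converting every low ratio to high signaling could therefore overstate the center's activity.

1. We will build a degron-free control with the sensor's promoter, fluorophores and linker, with a nuclear localization signal on both proteins. A hormone-insensitive degron would be a closer match, but it will not be our only control, because one such construct has been reported to be silenced in the meristem. Expression will be checked in the generation imaged.

2. Both lines will undergo identical acquisition and processing. We will calculate yellow/blue for each nucleus in one cell layer and align meristems on their centers using a CLV3 marker.

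3. Each ratio will be divided by the mean for its image, and the two maps will be displayed side by side. This scaling does not remove a dip. We will not base conclusions on dividing the sensor map by the control map, an unvalidated correction that assumes the same bias in both.

4. We will verify that hormone treatment lowers the sensor's ratio and leaves the control's unchanged.

5. We will seek an independent readout of signaling. A FRET sensor alone will not suffice, because it reports hormone concentration, whereas degradation also depends on receptors.

Wherever the control is flat, the sensor will be interpreted directly. A finding of weaker signaling at the center will also stand, since a central dip could only shrink that difference. Wherever the control dips or is unavailable, apparently strong signaling will be reported as possibly inflated and called high only with independent support.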